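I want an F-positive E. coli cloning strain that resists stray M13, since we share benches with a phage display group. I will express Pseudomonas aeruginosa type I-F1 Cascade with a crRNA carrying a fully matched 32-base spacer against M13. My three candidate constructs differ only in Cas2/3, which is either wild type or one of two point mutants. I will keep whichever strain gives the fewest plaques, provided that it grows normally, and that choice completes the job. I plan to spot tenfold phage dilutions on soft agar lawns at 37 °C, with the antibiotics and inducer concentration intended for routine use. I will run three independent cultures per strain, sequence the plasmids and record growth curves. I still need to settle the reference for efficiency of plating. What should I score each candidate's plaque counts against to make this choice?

All three candidates will be challenged with the same phage stock, so dividing their titres by one shared reference cannot change their order. The reference only has to show that the stock plates well under these conditions and tell me how much protection I have gained over the strain I would otherwise use.

I could build a non-targeting crRNA version of each construct. That would separate spacer-directed interference from any general effect of expressing Cascade and each Cas2/3 variant, which would matter if I wanted to explain the mutations. But I am only choosing a strain, and resistance is useful whatever its mechanism. The growth curves will catch a construct that suppresses plaques by making cells sick, sequencing covers a wrong or damaged construct, and three cultures should expose a fluke. Three extra controls would not alter the choice.

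The bare parent is awkward because it will not grow on the plasmid antibiotics. With empty vector it can share the same agar and inducer as the candidates. Plating at 37 °C suits F pilus production, so I expect countable, if turbid, plaques on that lawn.

There is one route to resistance that I cannot accept, though. I have been calling these strains F-positive because the parent is, but each has been through transformation and colony picking. M13 needs the F pilus, so a clone that lost F would give no plaques, grow normally and carry a perfect Cas plasmid. It would win by my rule while failing my first requirement, and no reference lawn would reveal it. I think this is unlikely, and it is already excluded if one of my routine antibiotics selects for the episome. Otherwise a marker streak or colony PCR settles it.

I will score all three against the same F-positive parent carrying empty vector, plated alongside them from the same dilution series with the same antibiotics and inducer. I will keep the normally growing candidate with the lowest efficiency of plating, once I know it still carries F. I am confident that is enough for this choice.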